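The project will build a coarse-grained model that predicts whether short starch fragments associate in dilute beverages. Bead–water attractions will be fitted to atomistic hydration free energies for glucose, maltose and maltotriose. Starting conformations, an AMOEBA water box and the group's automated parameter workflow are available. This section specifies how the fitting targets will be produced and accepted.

The decision that most affects the targets is to retain full oxygen quadrupoles. Conventional preparation reduces those on hydroxyl oxygens to 0.7 or 0.6, following experience with small alcohols. This weakens hydrogen bonding throughout a sugar. At 0.7, glucose loses around 5 kcal/mol of favorable hydration and each further residue loses about 3 more, so our beads would inherit an error that grows with chain length.

1. We will derive multipoles in Poltype2 using grid-based distributed multipole analysis. Any other scheme will require rechecking the expected values below.
2. Oxygen quadrupoles will remain at 100%, and no scaling will be added to hydrogens.
3. Final files will be audited against the unscaled values. If the workflow has applied 0.7, every component of each affected quadrupole will be divided by 0.7.
4. Targets will be calculated as ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water), with each term describing removal of that interaction. Three replicates will supply uncertainties, since bootstrap estimates run small.
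5. Glucose will be weighted 36% α and 64% β for comparison with −25.5 kcal/mol. The β form should lie near −26.
6. Because low vapor pressure makes that reference doubtful, acceptance will also require about 11 hydrogen bonds to water, using a 3.5 Å donor–acceptor cutoff and angles over 145°. Donor lifetimes should be around 8 ps, which is realistic for β but long for α. Diffusion at 0.1 mol/kg should be close to 6.6 × 10⁻¹⁰ m²/s after finite-size correction. Shell structure is too insensitive to serve as a criterion.
7. We will validate α1→4 torsions separately against NMR estimates, because they remain displaced with full quadrupoles.

Fitting will be restricted to below about 0.5 mol/kg. In syrups, full quadrupoles can make diffusion around five times too slow, twice the factor expected with scaling. Any other sugar added later is untested and will be run at both 0.7 and 1.0, with independent data deciding between them.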